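You often cannot tell what a system depends on until you make it work hard. Take a seedling mildly deficient in the growth hormone auxin. Lying flat in steady light, it has almost normal roots. Grow it upright, with three dark days and four light ones, and its root tips deteriorate. Nobody knows why.

Or take drugs that block RNA splicing. They hinder cells from gathering RNA into stress granules, but you would never see that in contented cells, which make hardly any. Both effects need a challenge to bring them out.

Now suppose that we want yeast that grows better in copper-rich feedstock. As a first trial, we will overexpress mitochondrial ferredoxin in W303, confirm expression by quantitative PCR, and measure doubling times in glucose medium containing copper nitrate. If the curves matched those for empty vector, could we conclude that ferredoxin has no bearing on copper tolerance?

Notice that we would be drawing a universal negative from one sturdy background. Anything with slack can hide its dependence on a part. W303 is our flat plate: even in copper, its mitochondria probably have enough in reserve that extra ferredoxin adds nothing. We would be dismissing a protein that copper really damages.

So we could conclude only that overexpression doesn't help this host. It does protect BY4741, where the respiratory regulator Hap1 is defective, and repairing HAP1 suppresses that protection. Don't assume that sicker is better, though, because antioxidant mutants can lose the benefit or suffer harm. Repeat the comparison in BY4741, with and without restored HAP1, starting around 0.6–1.1 mM copper nitrate. And to see whether ferredoxin matters in W303, weaken the gene and use a dose that its parent barely notices.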